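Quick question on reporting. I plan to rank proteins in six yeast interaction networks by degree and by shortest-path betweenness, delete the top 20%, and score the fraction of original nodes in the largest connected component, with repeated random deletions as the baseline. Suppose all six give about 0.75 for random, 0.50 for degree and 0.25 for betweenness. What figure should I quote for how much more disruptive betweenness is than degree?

Let's first see what the deletion does all by itself. Removing 20% of the nodes caps our score at 0.80, because the denominator is the original network. Random removal gives 0.75, so it disconnects only another 0.05. Degree disconnects another 0.30, and betweenness another 0.55.

That shared loss matters if we take a ratio. Total losses of 0.75 and 0.50 give 1.5-fold, but both include damage that any deletion would cause. Our random baseline takes care of this: degree costs 0.25 beyond random, and betweenness costs 0.50, which is twice as much. The direct gap between the strategies is 0.25 whichever baseline we subtract.

We might also worry that the largest component misses damage among proteins that remain connected, such as longer paths or lost alternative routes. It does, and betweenness is naturally good at finding the bridges whose removal splits a network. But for this to reverse the comparison, we would have to be making a different claim, about path efficiency or redundancy. For fragmentation, we are measuring the relevant quantity, and a gap of a quarter of the network in all six cases is large. We just need to name the measure.

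So we can quote that betweenness-based removal shrinks the largest connected component twice as much as degree-based removal, relative to random deletion, with 20% of nodes removed. We should put the underlying values beside it: 25% of the original nodes remain in that component for betweenness, 50% for degree and 75% for random. That makes the reductions beyond random 50 and 25 percentage points, and the absolute difference between the two rankings 25 percentage points.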